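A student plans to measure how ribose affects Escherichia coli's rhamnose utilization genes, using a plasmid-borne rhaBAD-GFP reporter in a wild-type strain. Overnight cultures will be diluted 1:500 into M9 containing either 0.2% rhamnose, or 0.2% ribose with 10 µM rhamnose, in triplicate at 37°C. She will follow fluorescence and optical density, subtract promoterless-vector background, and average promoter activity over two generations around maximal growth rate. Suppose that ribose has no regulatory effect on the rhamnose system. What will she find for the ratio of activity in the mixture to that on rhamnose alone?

Let's start with what this comparison relies on. The usual sugar-mixture assay supplies each sugar in bulk, so the inducer is saturating and stays nearly constant during the measurement. Only then does a ratio of one mean that the second sugar has no effect. We need to check whether both of her cultures meet those conditions.

Rhamnose has a molecular weight of about 164, so 0.2% is about 12 mM. Her mixture contains 10 µM, roughly 1,200 times less. That would be harmless only if 10 µM still gave nearly full induction. But the rhamnose system typically needs something like hundreds of micromolar to millimolar sugar for that, and its transporter must itself be induced. We should expect weak induction at best.

Could the cells concentrate enough to compensate? An inducer such as IPTG can accumulate and persist because it isn't metabolized, but this wild-type strain eats rhamnose. If 0.2% supports an OD of roughly 1 to 2, then 10 µM supplies only about 0.001 to 0.002 OD units of biomass, comparable to or less than her inoculum. If the system does switch on, the cells will drain the inducer early, probably before her measurement window. If it doesn't, activity is low anyway. Ribose keeps the culture growing in either case, so the growth curves will look healthy, and subtracting the promoterless background won't reveal the problem.

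She will therefore find a ratio far below one, probably under 0.1 as a rough estimate and possibly indistinguishable from zero. It will look like strong repression by ribose but will reflect a shortage of inducer. To test ribose, we should compare 0.2% rhamnose with 0.2% rhamnose plus 0.2% ribose. With no regulatory effect, that ratio should be near one, apart from modest growth-related differences.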